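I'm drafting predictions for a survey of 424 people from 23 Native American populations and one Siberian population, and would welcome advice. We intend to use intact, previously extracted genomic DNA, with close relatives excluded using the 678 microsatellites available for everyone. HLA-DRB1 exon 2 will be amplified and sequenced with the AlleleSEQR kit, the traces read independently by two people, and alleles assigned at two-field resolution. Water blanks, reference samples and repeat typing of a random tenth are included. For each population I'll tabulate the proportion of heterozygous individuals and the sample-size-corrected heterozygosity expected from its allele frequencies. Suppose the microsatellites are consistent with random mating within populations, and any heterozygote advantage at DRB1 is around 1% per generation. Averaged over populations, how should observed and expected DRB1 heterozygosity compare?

Random mating restores Hardy–Weinberg proportions each generation, so the comparison reflects only the current generation's selection, however long selection has maintained DRB1 diversity. With expected heterozygosity H and advantage s, the excess among survivors is approximately sH(1 − H). For an illustrative H of 0.8 and s of 0.01, that is 0.0016. Sampling error across 424 people is roughly 0.02, about ten times larger.

Allele dropout could push the other way, because a primer mismatch can make a heterozygote appear homozygous, and repeat typing would reproduce the error. To create a deficit of 0.04, however, it would have to affect about one heterozygote in twenty. That is unlikely with intact DNA and an established kit designed to cover the DRB1 allele groups, including those common in the Americas. Reference samples provide a further check.

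Pooling differentiated populations would also create a deficit, but calculating within populations avoids this, and the microsatellites argue against appreciable hidden subdivision or inbreeding.

Average observed and expected heterozygosity should therefore be essentially equal, probably within about 0.02 to 0.03. Individual populations, averaging only 18 people, will scatter more widely in both directions. This agreement would not count against a 1% heterozygote advantage, which is too small for the comparison to detect.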